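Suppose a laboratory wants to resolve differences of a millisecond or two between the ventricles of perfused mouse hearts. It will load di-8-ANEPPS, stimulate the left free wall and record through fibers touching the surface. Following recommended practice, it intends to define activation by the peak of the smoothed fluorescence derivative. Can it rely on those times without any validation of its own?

A hasty analysis could report a leftover millisecond of optical error as conduction time. To see why, start with the waveform.

Right ventricular upstrokes in this preparation often have two phases. Model them as a fast linear rise of height A and duration T, followed by a slow rise of height B, with B smaller than A. Half amplitude is (A + B)/2, which is reached at

t = T/2 + BT/(2A).

The crossing therefore moves later as B grows, although the fast rise has not moved. The greatest slope stays within the fast phase, which is the reason for timing the peak of the Savitzky–Golay derivative.

In real recordings, the improvement is partial. Two-phase sites trail electrodes by about 2 ms on average at half amplitude, and still by about 1 ms with the derivative. That remainder is as large as the difference being sought.

The laboratory should mark two-phase sites, calculate both timings everywhere and report both. Before assigning a 1–3 ms delay at marked sites to conduction, it must confirm it from the steepest downstrokes of unipolar electrograms recorded there.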